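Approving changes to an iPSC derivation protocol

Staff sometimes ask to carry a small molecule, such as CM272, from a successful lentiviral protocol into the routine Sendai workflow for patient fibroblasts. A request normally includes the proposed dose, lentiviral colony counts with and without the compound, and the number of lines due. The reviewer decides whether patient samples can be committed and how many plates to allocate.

Reviewers commonly accept success with one vector and allow spare plates for a modest shortfall with another. That margin is useless if the compound disables the new vector. CM272 given after Sendai transduction can eliminate colonies entirely.

1. Establish how the factors are supplied. Integrated lentivirus keeps expressing under CM272, whereas Sendai must replicate its RNA in cells whose antiviral genes the drug has activated.
2. Approve either Sendai without CM272 or CM272 after episomal transfection. Both avoid the conflict without requiring integration. Decline washout schedules for production, because they are untested.
3. For other compounds, request OAS1, MX1 and MX2 measurements after treatment. A rise warrants the same restriction as a precaution. Compounds that leave interferon genes unchanged need not be restricted on these grounds.
4. Allocate Sendai plates using drug-free yields only, so delivery never depends on a condition that might produce nothing.
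5. Permit a pilot of three wells per arm on spare cells, since evidence is scant and causation unsettled. Require first-week vector RNA and viability readings to help distinguish antiviral restriction from toxicity.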